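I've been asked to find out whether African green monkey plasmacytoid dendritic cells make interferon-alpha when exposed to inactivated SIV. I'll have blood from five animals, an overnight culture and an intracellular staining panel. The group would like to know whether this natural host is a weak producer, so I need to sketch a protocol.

Most people would culture for hours before adding brefeldin A, which can't recover anything already secreted. In mangabeys and macaques, interferon-alpha mRNA jumps several hundredfold within 2 hours. Anecdotally, late blocking reduces staining in both, and processing delays substantially blunt mangabey cells. Green monkey timing needs its own check.

I'll stimulate promptly, add 10 µg/ml brefeldin at 2 hours, and stain at 18 beside unstimulated wells. Across several animals, I'll also cross immediate and 4-hour-delayed processing with 2-, 4- and 8-hour blocks. I'll report weak production only if fresh cells stay weak at their best block time.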